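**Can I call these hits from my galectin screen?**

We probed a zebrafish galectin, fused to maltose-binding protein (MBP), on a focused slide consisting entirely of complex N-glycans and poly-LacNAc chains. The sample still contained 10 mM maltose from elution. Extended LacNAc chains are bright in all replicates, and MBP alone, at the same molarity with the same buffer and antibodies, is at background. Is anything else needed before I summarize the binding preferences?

**Best answer:** You can analyze the slide as it stands. MBP causes trouble when an array presents starch fragments or related α-glucans. Printed maltotriose and longer maltodextrins can hold the tag despite 10 mM maltose, which is why such arrays call for the tighter competitor maltotriose.

Your slide contains only complex N-glycans and poly-LacNAc, so it offers none of those ligands. The blank MBP control agrees with that, and changing the competitor would gain you nothing.

Subtract local background, exclude visibly damaged or saturated spots, and calculate the mean and spread of the replicates for each glycan. Accept those that are consistently positive with the fusion and negative with the tag alone. Then compare related structures to see how chain length, branching and terminal groups affect the signal.

You can attribute the extended LacNAc binding to the galectin. State the protein concentration and buffer, including the maltose, and describe the ranking as relative binding among the glycans printed. Intensities at a single concentration do not provide dissociation constants.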